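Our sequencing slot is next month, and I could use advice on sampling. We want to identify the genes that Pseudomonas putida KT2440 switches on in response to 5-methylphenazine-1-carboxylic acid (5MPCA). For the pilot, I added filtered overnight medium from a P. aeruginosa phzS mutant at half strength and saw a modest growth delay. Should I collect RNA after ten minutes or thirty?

Sequencing now could label a response to other Pseudomonas secretions as a 5MPCA signature, because phzS mutants may release very little of it. Reports conflict, so run LC-MS on whichever filtrate you use. I would switch to E. coli K-12 expressing phzA-G, phzM and phzS carrying a frameshift at nucleotide 998. Harvest filtrate after overnight shaking in LB at 30 °C, under plasmid selection provided KT2440 tolerates the carryover. At dosing, bring this and empty-vector filtrate to 5 mM dithiothreitol, since reduction improves potency. Then repeat your pilot with good aeration before picking a time.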